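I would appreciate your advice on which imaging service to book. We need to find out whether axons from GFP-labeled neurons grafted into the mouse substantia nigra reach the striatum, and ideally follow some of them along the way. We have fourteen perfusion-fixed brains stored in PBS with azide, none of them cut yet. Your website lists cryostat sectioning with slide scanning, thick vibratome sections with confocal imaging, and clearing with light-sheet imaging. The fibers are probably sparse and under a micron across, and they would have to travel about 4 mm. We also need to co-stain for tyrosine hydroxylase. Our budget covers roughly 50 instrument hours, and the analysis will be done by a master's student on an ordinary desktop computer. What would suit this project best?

I would book thick vibratome sections with confocal imaging. This will detect sparse, submicron axons, preserve useful lengths of them, and allow routine tyrosine hydroxylase (TH) staining, with files a desktop can handle.

1. Pilot one or two brains first, allowing about five instrument hours to check staining and scan times.

2. Cut serial 100 µm sagittal sections of the grafted hemisphere and keep them all in order. This plane roughly follows the route from the nigra through the medial forebrain bundle to the striatum.

3. Stain free-floating with chicken anti-GFP and rabbit anti-TH, since native GFP is often too faint in thin axons. Start at 1:500 to 1:1000 with 0.3% Triton for two to three days at 4 °C, and check penetration to the section's center. Use a far-red secondary for TH to keep its intense striatal signal out of the GFP channel, and include ungrafted tissue as a background control.

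4. Screen on an ordinary fluorescence microscope, then collect tiled 20x confocal stacks where you find fibers. Reserve 40x or 63x oil, with steps of about 0.5 µm, for confirming TH in individual axons. At three hours per brain, you will stay just within budget.

5. Trace with the free SNT plugin in Fiji, one region at a time, and count fibers at fixed distances from the graft to compare animals.

The main limitation is that axons leave the section, so expect to follow segments rather than single fibers over the whole 4 mm. If continuous trajectories matter, keep two brains uncut for possible clearing and light-sheet imaging. That requires weeks of processing, can miss the finest fibers, and may produce hundreds of gigabytes per brain, so you would need a workstation.

Cryostat sectioning with slide scanning is the better choice if you decide you only need to establish whether fibers arrive and how densely, as it is fast but cuts axons into short fragments.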